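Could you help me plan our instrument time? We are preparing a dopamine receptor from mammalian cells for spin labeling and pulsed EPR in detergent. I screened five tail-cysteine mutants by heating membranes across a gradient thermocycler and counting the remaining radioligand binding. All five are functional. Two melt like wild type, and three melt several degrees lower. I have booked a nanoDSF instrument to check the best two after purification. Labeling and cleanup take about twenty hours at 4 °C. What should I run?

Run all five and wild type. Your thermocycler screen measured receptors supported by a bilayer, and their order can reverse in micelles. Either favorite might lack a palmitate whose loss only shows after extraction, while a rejected mutant might be nearly as stable as wild type once purified. Changing the readout does not remove that risk.

First, make six small preparations in the exact EPR detergent, with equal ligand and cholesteryl hemisuccinate concentrations.

Next, run nanoDSF at 1 °C per minute. Because fluorescence reports unfolding, also measure how long function lasts. Incubate samples near 40–42 °C, adjusting for measurable wild-type decay, and chill aliquots at intervals. About 20 ng suffices for a G protein activation reaction. Subtract background and divide each activity by its time-zero value. Choose from the purified samples even if your binding screen disagrees.

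Alongside this, submit wild type and mutants for tandem mass spectrometry, since your melting curves cannot locate palmitate. Request trypsin and/or chymotrypsin digestion and a search for cysteine carrying an extra 238.23 Da. Tell the facility to omit reduction and alkylation, as reducing agents can break the thioester. Finding nothing would not exclude this fragile, often partial modification.

Retain any acylated cysteine and substitute elsewhere. If the purified comparison proves impossible, trust that map ahead of membrane melting temperatures. Retain N-terminal glycosylation as well, and measure its contribution using PNGase F and mock treatments of wild type and the acylation mutant.

Finally, rehearse the twenty hours at 4 °C and measure the surviving activity before scaling up.

Such reversals are documented for only one receptor and detergent system, so I cannot tell you how likely one is here. Four extra small preparations will answer that for your constructs.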